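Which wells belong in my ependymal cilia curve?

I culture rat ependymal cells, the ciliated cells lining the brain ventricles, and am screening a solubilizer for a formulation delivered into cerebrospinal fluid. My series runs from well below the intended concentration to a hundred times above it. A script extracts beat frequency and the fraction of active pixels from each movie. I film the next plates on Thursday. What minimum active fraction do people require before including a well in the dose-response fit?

Most people do pick a minimum fraction, but that checks the movie against itself. The same flicker produces both outputs, and either can stay high or bounce back after most cells have died. Your top doses could pass and hide the toxicity.

On Thursday, save medium for lactate dehydrogenase (LDH), film, rinse and run resazurin on those same wells. Fix some to look for cell loss. Percent viability is 100 × (sample − blank)/(vehicle − blank), with controls from that preparation and run.

If viability is low and LDH or cell loss confirms it, show the well as cytotoxic and keep it out of both fits. LDH alone isn't enough. Start at 50% viability, compare with stained pilot wells, then commit to a value.

Living wells with barely any activity belong in the area curve. Take their frequency only when activity clears the noise floor and you can see cilia beating.

Support for this is limited and comes from airway cells, so see whether your answer holds at 30%, at 70% and with all wells included.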